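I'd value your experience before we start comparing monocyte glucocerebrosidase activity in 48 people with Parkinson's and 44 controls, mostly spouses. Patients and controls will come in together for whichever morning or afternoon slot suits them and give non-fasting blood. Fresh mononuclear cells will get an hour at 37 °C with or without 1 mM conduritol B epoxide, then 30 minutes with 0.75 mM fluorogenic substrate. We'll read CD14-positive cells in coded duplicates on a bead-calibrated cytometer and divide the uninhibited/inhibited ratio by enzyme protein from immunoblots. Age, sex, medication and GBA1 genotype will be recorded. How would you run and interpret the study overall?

Let's start with what this assay needs: living cells that take substrate into acidic lysosomes and hold enough enzyme to rise above background. Fresh monocytes fit well, being actively pinocytic and rich in lysosomes. Conduritol B epoxide defines the background, and CD14 gating stops cell proportions from driving the signal.

Could collection time mislead us? A daily rhythm or meal effect would need to be sizeable and unevenly distributed between groups. Our patients and controls arrive together, so it should mostly add a little scatter. We can record the slot and keep the flexible, non-fasting visits.

Then we look at the denominator. Dividing by enzyme protein assumes that the blot represents the cells we gated. Whole mononuclear lysate would vary with monocyte fraction, potentially as much as a modest disease effect, so we should use CD14-enriched cells for the blots.

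We would run the study as planned, processing each pair together with consistent delays and substrate timing. We'd report the activity ratio and protein separately as well as their quotient, checking that subtracting one from the ratio, its value at zero activity, leaves the conclusion unchanged. We'd account for pairing, age and sex, then repeat the comparison without GBA1 carriers. A lower value that persists would support reduced monocyte activity per unit enzyme in Parkinson's beyond those variants. It would remain an association in intact cells, and we'd explore medication dose within patients, since treatment largely tracks diagnosis.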